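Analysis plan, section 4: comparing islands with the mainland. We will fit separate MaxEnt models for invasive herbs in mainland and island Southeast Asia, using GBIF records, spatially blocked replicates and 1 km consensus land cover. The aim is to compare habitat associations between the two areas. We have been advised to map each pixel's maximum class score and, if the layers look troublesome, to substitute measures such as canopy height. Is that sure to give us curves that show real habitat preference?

No. The map is a workable screen, but it cannot identify a cause, and substitution is an untried remedy.

For these weeds, suitability mostly falls as influential consensus scores rise, even across contrasting classes, a finding based on viewing model output and not on formal testing. Low scores reflect either sparse cover or disagreement among source maps, and spatial blocking does not change that.

For each area, we will inspect marginal curves, starting above 5% permutation importance. We will then exclude open water, map the maximum class score and compare it by eye with suitability. If suitable sites concentrate at low maxima, we will report high suitability in uncertain or mixed cover and infer no preference from the curves alone.

Before removing layers that could hold real signal, we will view a sample of low-maximum presences in finer imagery. Real mosaics fit either preference or collection bias, and in that case we will keep the layers. Uniform cover points to classification problems, and in that case we will first try refitting with quantitative measures of vegetation structure or function.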